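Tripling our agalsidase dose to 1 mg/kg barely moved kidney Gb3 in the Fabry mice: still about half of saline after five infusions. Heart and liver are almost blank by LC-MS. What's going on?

This is the expected pattern for agalsidase in Fabry mice, and the cleared heart and liver show that your enzyme is active. Most likely, much of what remains is Gb3 with one or two extra ceramide hydroxyls. Kidney, at least in male mice, holds a large pool that heart and liver lack. It barely responds to agalsidase, putting a floor under the total. Whether it is poorly hydrolyzed or out of reach is unclear. Three other things may contribute:

- Delivery is uneven. Liver takes most of the dose, and the enzyme is too large to filter readily. Accessible kidney cells clear at low doses, while distal tubules and podocytes respond poorly.
- Some of the Gb3 is normal. Male mouse kidney makes substantial amounts under androgen control, so calculate clearance of the excess over sex-matched wild types.
- Five infusions may be too few for established storage, especially in older mice. Starting younger or treating longer can help, and collecting within a week of the last dose limits reaccumulation.

I'd first sum non-, mono- and di-hydroxylated Gb3 separately (15.995 Da per hydroxyl), with age- and sex-matched wild-type kidneys alongside. If only the non-hydroxylated class has fallen, that explains the plateau, though the hydroxylated excess is still storage. If non-hydroxylated Gb3 remains well above wild type, immunostain frozen sections for Gb3, since paraffin processing extracts it. Clean vessels with loaded tubules would point to delivery.

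For deeper clearance, try a longer course with a 3 mg/kg arm only if responsive Gb3 remains. Otherwise, or if that also plateaus, try substrate reduction with a glucosylceramide synthase inhibitor such as venglustat, which reaches kidney independently of enzyme uptake. If your aim is comparing enzymes, use non-hydroxylated Gb3 for kidney, and lower doses so that it and heart stay measurable.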